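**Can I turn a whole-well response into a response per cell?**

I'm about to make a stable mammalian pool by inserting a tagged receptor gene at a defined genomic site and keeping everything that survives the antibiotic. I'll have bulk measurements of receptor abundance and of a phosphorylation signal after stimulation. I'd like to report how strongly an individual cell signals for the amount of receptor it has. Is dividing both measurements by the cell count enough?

**Best answer**

That quick division could describe a cell that is scarcely present in your dish. When GPR18 is inserted into HEK293 cells with the Flp-In targeting system, the resistant pool spans a wide range of receptor levels, right down to undetectable. Certain other receptors come out uniform with Flp-In, so yours could go either way. If it behaves like GPR18, you would attribute receptor to empty cells and shortchange the rich ones.

Stain for the tag in both your pool and the untransfected parent line, using the parent to set the positive cutoff. Surface measurements need an external tag and cold, living cells, whereas total receptor needs permeabilisation. Read the cells individually by cytometry or microscopy. In images, find them by their nuclei so that unstained ones get counted.

If everything sits near background, improve the stain before interpreting it. If you get one compact positive peak, use the average receptor level. If you get a wide spread or a negative group, co-stain receptor and the phosphorylated protein, and report signalling separately for positive and negative cells.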